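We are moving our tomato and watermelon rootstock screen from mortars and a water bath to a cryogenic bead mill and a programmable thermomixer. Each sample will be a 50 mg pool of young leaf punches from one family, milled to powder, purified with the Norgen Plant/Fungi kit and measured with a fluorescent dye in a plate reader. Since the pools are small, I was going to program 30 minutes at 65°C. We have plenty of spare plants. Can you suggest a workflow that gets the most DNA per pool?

The most useful change is to set the thermomixer to 25°C for ten minutes. Extra heating sounds helpful, but released DNA still has to bind the silica. With this CTAB kit, even the standard 65°C step can lower recovery, possibly because it dissolves polysaccharides that interfere with binding. Your new equipment leaves that chemistry unchanged. Expect roughly 1.5 times as much DNA without heat in these crops.

1. Mill each pool to a fine powder, keeping it frozen.
2. Add 500 µL Lysis Buffer L and 1 µL RNase A, and vortex for 20 seconds.
3. Hold at 25°C for ten minutes, inverting two or three times. Avoid chilling at this stage, because CTAB can precipitate.
4. Mix in 100 µL Binding Buffer I and leave on ice for five minutes.
5. Spin through the filter column for two minutes at 20,000 × g, then bind, wash and elute as directed.
6. Normalize each eluate from its own fluorescence reading.

This advice rests on one laboratory's experience, and the effect of longer incubations is unknown, so check it on your spare plants first. Divide about ten frozen powders per species into equal masses, and lyse one half at each temperature for ten minutes. Calculate the fold change as exp(mean(ln(unheated yield / heated yield))) and run a Wilcoxon signed-rank test. Five pairs would be too few to reach two-sided significance at 0.05. Analyze each crop separately, since pooling could conceal a reversal.

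Look also for A260/A230 near 2.0–2.2 and an intact high-molecular-weight gel band. If heat lowers both yield and that ratio, suspect co-extracted contaminants. Should you later switch to grasses or an SDS-based kit, start from 65°C again.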